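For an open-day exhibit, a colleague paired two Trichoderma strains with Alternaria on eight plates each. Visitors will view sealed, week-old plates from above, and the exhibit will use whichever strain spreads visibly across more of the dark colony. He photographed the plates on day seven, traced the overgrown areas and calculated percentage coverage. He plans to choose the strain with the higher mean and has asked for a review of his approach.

Coverage data arise when Trichoderma advances across another colony and a camera records the uppermost layer. The image leaves out the thickness of that growth and any hyphae travelling underneath along the agar. This matters when coverage stands in for how heavily a colony is colonized. In that case, one harvests the whole host colony and counts Trichoderma DNA copies by absolute qPCR with specific primers.

Here, the strain is being chosen for the spread that visitors can see from above. The photographs measure exactly that, at the age when the plates will be shown. Buried or denser growth cannot make that measurement wrong, so his approach is sound. He should finish it in the usual way.

1. Confirm that both strains had the same medium, inoculum size, spacing and incubation, so that any difference can be attributed to the strain.
2. Check that the photographs were taken from directly overhead under the same lighting, since glare can shift an apparent edge.
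3. Review the outlines of each Alternaria colony and the visible Trichoderma within it. Applying one rule with the strain labels hidden keeps the tracing fair.
4. Calculate coverage for each plate as 100 × overgrown area/total Alternaria colony area, excluding Trichoderma outside the colony.
5. Plot all eight values per strain and calculate the difference in means with a confidence interval. Each plate counts once, however many times it was photographed.
6. Choose the strain with the higher mean. If the difference is small relative to the variation among plates, either is a reasonable choice.

He should describe the result as visible surface coverage on day seven. No harvesting or DNA measurement is needed for this decision, and he can go ahead with the exhibit.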